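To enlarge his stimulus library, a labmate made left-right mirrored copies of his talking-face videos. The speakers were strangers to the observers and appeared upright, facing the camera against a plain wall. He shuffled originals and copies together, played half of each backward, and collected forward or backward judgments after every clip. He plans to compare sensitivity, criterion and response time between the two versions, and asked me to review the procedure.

His shuffled design is appropriate. Mixing conditions becomes a concern when a second, conspicuous change also makes the stimulus seem normal or abnormal. Upside-down faces, for example, may pull answers toward "backward" and force observers to readjust between trials. That would call for separate blocks in counterbalanced order.

Here every face is upright and unfamiliar. A mirrored stranger against a plain wall looks like an ordinary person, so neither version suggests a particular answer, and there is no striking change to adjust to. He can keep the random sequence, which spreads practice and tiredness across both versions.

For each observer and version, he should take H as the share of forward clips called "forward" and F as the share of backward clips called "forward". Applying the inverse cumulative normal, z, gives sensitivity as z(H) − z(F) and criterion as −[z(H) + z(F)]/2. Paired comparisons of these values and of mean log response times, with confidence intervals, will answer his question. Any reliable difference can be read as an effect of mirroring, without an additional control experiment.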